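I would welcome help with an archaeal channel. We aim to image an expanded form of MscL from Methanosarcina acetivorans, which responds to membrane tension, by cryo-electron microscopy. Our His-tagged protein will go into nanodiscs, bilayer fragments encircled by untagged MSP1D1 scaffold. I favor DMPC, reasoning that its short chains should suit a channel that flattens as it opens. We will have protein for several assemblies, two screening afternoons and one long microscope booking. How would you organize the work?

Add a sample in the long, saturated lipid DSPC, and let the screening afternoons choose what gets the long booking.

Your thickness argument fails for E. coli MscL in nanodiscs. That channel stays closed in DMPC and DOPC, which normally make thinner membranes, and becomes flattened and partly expanded in DSPC. Whether the archaeal protein follows suit is unsettled. If it does, DMPC alone would spend your booking on a closed channel.

1. Prepare DSPC, your DMPC, and DOPC as the intended closed control. Dissolve each separately in 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside at pH 7.5.
2. Borrow the E. coli starting ratio of one mole of channel to one of scaffold and 80 of lipid. Leave each mixture for 40 minutes at room temperature.
3. Add Bio-Beads and let them absorb the detergent overnight at 4 °C.
4. Purify by nickel affinity. Only the channel carries a tag, so empty discs wash away.
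5. Record a small dataset from each sample and average the side views. Compare the height and width of the membrane-spanning region, checking that the control has the taller, narrower outline of a closed channel.

If the averages are fuzzy, or the control also looks flattened, examine disc quality before interpreting anything. If everything looks closed, move to another route, such as drawing lipid out of the discs with cyclodextrin.

Should you warm the assembly or add lipid to raise the yield, screen the new batch against the control again. If a flattened population vanishes after that change, go back to the original conditions first.

If flattened particles appear in DSPC alone, give that sample the whole booking and collect as many movies as you can.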